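A microbiologist would naturally assume that two bacterial strains which behave alike in buffer are equally prone to digesting themselves. At 30 °C, however, both may break down too little for a difference to show. Warming the same detergent-free buffer to 37 °C can separate them, for reasons that remain unsettled.

A cell biologist might likewise dismiss an extract that leaves pigment genes unchanged. But cultured pigment cells lack the hormone that their neighbours provide in skin. Restore a dose too small to act alone, and the extract may prove effective.

Both assays leave out a condition that the response needs.

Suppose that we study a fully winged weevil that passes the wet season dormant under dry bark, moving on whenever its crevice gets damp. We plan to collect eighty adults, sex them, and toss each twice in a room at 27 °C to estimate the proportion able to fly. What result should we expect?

This plan also seeks a capacity without supplying its natural occasion, which tends to give a low estimate. The toss resembles the cool buffer, and dampness may be the absent hormone. We should suspect that few weevils will fly, even if many can, and that the population could be wrongly declared flightless.

Dormant darkling beetles can ignore tossing entirely yet take off from a wet surface, probably because they still seek dryness. That evidence comes from one species, so the weevil needs its own check.

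Stand an earthen tile in a tray, half covered with water and touching no wall. Place about 20 dormant weevils on its wet top, toss a separate group, and count takeoffs. Flight from the tile alone would show that tossing misses capable animals. If the weevils simply cross the water, find another escape stimulus before judging their ability.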